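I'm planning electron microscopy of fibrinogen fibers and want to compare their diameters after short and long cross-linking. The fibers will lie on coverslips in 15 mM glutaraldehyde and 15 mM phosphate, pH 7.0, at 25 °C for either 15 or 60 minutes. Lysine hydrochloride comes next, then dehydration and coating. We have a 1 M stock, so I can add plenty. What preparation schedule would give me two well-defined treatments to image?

Most people would flood the coverslips with 200 mM lysine hydrochloride. Yet its salt delays the reaction's color: in your mixture without protein, 200 mM yellows more slowly than 20 mM, and about 50 mM is quickest. This describes solution color and doesn't establish what happens within fibers. Bring your stock to pH 7.0 and give both groups 50 mM for 30 minutes at 25 °C. By color, something like a quarter of the aldehyde survives that step, so try rinsing before dehydration. Label the treatments as 45 and 90 minutes, quench included.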